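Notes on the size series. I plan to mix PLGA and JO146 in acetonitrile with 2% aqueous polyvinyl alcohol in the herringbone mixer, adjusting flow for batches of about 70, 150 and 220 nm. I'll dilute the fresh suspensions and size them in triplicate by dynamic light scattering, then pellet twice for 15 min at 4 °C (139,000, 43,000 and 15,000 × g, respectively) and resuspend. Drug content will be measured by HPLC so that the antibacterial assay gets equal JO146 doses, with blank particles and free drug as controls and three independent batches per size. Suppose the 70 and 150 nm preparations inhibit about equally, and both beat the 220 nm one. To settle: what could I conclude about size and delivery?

Light scattering reports the size of the particles in the sample at the time of measurement. Here that is the fresh suspension, whereas the bacteria receive particles that have been pelleted and resuspended twice. Pelleting presses PLGA particles together, and washing removes much of the free polyvinyl alcohol that helps keep them apart. Small particles packed at high force can be especially difficult to redisperse.

This matters because the treatment differs between groups. The 70 nm batch experiences 139,000 × g, about three times the force used for the 150 nm batch and nine times that for the 220 nm batch. Clusters of only a handful of 70 nm particles would behave like particles of roughly 150 nm, which could produce exactly the tie observed. HPLC equalises the drug dose without revealing aggregation, and neither the blanks nor the free drug checks size. Independent batches could simply reproduce the same change.

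The result would show that the two preparations made smaller inhibit better than the 220 nm preparation at equal JO146 dose. It would not establish that 70 and 150 nm particles deliver equally well, or that the benefit levels off below 150 nm.

I should measure size and polydispersity again after the final resuspension, ideally also in assay medium. If the three sizes remain distinct, the plateau is credible. If the smallest has grown, I should wash all batches by dialysis or gentle ultrafiltration and repeat the comparison.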